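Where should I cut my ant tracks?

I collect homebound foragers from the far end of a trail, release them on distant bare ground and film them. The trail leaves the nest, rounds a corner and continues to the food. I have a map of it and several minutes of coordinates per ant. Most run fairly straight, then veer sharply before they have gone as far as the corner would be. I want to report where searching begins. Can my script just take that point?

Best answer: Check where they go next. An ant from a bent trail can turn onto the next leg's bearing without pheromone or familiar scenery, so your script could put search a whole segment too early. The short run doesn't rule this out, since the switch can come after only 40–80% of the distance to the corner.

Keep the full tracks and split them at turns of more than 60° that hold for at least 20 cm. Measure each segment's heading from its own start. For the second segments, average the headings as unit vectors, call that average's length r, and calculate Rayleigh's Z = nr² for your n ants. A value above about 3 indicates a shared direction.

If there is one, see whether its 95% confidence interval includes the inner leg's homeward bearing. That supports retracing, but also check the directions to the release point and to where the corner and nest would lie. Repeat for later segments, and place search where headings scatter, remembering that small samples can hide direction. Evidence for switching comes from one species, so let your own headings decide.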